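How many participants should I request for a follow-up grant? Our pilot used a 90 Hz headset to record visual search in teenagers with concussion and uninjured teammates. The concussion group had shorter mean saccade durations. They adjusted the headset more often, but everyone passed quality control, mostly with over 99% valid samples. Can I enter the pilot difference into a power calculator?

Refit the pilot with each teenager's percentage of invalid samples as a continuous covariate before calculating power. Tiny gaps can truncate saccades, so unequal tracking may inflate your effect. That is measurement error even if concussion prompts the headset fiddling.

Check that the groups overlap in loss, then report `duration ~ group + age + sex` with and without `percent_invalid`, including confidence intervals. Calculate power for both, and budget for the adjusted analysis, recognizing that adjustment may also remove some real effect. Halving the difference roughly quadruples the required sample.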